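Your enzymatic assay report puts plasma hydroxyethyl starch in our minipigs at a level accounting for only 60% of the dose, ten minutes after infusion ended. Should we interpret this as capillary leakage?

No, not on that figure alone. I would consider these explanations, likeliest first:

1. The plasma volume used is too small. Starch expands it, so multiplying concentration by a baseline or textbook volume underestimates the circulating mass. A 25% expansion would turn your 60% into 75%. Recalculate using paired haemoglobin and haematocrit values, allowing that splenic contraction in pigs makes this approximate.

2. The assay reads low. It detects only unsubstituted glucose, and circulating starch becomes more substituted during the infusion itself. With 130/0.42, results can already be about a fifth low, even against standards from the bag, so your 60% could be about 75%. Other starches or rapid boluses may differ, so remeasure the hydrolysates with a total glucose assay (o-toluidine or anthrone) and use those values. Spike recovery in baseline plasma checks for processing losses but misses this bias.

3. Some starch is already in the urine. Small molecules are filtered throughout the infusion, especially with tetrastarch. Measure urine volume and starch, hydrolysing without ethanol precipitation to retain small fragments, and subtract free glucose.

4. Some has entered tissues. This happens normally, but substantial leakage is more plausible with sepsis, burns or reperfusion injury.

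Start with the recalculation and reassay, since they need no new samples, and confirm the delivered volume. Next time, weigh the bags, collect all urine from the start of infusion, and measure plasma volume with indocyanine green. I would believe leakage if the remaining deficit exceeded that in healthy controls and labelled albumin also escaped faster.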